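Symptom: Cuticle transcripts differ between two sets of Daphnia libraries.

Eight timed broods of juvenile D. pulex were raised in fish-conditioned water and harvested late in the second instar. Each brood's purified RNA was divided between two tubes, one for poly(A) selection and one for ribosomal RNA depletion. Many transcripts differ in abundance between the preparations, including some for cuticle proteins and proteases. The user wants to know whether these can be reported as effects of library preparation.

A quickly produced gene list from late-instar Daphnia can credit a treatment with differences that really come from the molt cycle. That happens when the groups contain different broods and one group is further into premolt, even at identical ages. Such comparisons call for reading the premolt markers kkv and nvd1 in every brood, matching sub-stages, and modeling the remaining variation in phase.

Here, however, both preparations came from the same extracts. The two libraries in each pair represent the same animals at the same instant, so neither preparation can lag behind the other. Any spread in phase among broods is present equally on both sides.

Action: Run the standard paired analysis. Confirm sample labels and library quality, then test `~ brood + preparation` against `~ brood` and control the false discovery rate. Retain all pairs that pass quality control. A phase score would add nothing, because the brood term already absorbs it. Report the significant differences, including the cuticle and protease transcripts, as effects of library preparation.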